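When you trace oligodendrocyte progenitor cells (OPCs) in adult mice, a driver that works with one reporter can fail with another. The high-efficiency Pdgfrα-CreER line is reported to be OPC-specific with Rosa26-YFP. With Tau-mGFP, it gives GFP throughout the motor cortex and corpus callosum, both 7 and 30 days after the first tamoxifen dose, so that individual OPCs and new oligodendrocytes cannot be identified. Keeping this driver and simply swapping reporters leaves you with nothing countable. On limited evidence, cutting tamoxifen from four daily doses to one does not help.

The cause and the labeled cell types are unknown. Tamoxifen-induced recombination outside the lineage is one possibility, and tamoxifen-independent recombination during development is another.

For Tau-mGFP tracing, use the separate, less efficient Pdgfrα-CreERT2 line. It labels a countable subset of OPCs and their progeny, with resolvable internodes. Check its provenance, because the names are nearly identical: this transgenic dates from 2008, whereas the efficient line is a BAC transgenic from 2010.

The cost is incomplete deletion, which can dilute a phenotype. As a rough guide from one floxed gene, with tamoxifen at 300 mg/kg by gavage daily for four days, expect deletion in about half of OPCs, against about 90% with the efficient line. Measure deletion of your own gene independently of GFP.

Pilot any new pairing before breeding cohorts. Stain for GFP and PDGFRα at day 7 and at your endpoint, alongside vehicle-treated littermates of the same genotype. Look for individually resolvable lineage cells and nearly blank controls. If GFP is widespread with vehicle too, less tamoxifen cannot help.

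In the tracing experiment, classify GFP-positive cells by PDGFRα staining and morphology. Check that the labeled fraction of OPCs matches between genotypes before comparing fates.

Confirm new oligodendrocyte numbers, especially a negative result, using the efficient driver without Tau-mGFP. One workable method is to give EdU at 0.2 mg/mL in drinking water for 24 days, starting 7 days after the first tamoxifen dose. Check that nearly all OPCs are EdU-labeled, then compare densities of EdU-positive, CC1-positive cells. This checks cell production only, so internode findings still rest on partial deletion.

The problem is known from one colony of adult C57BL/6 mice. Whether it extends to other colonies, younger animals or further reporters is not established, so run the pilot in those cases too.

Choose the driver and reporter as a pair: trace Tau-mGFP with the less efficient line, and confirm cell production with the efficient line and EdU.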